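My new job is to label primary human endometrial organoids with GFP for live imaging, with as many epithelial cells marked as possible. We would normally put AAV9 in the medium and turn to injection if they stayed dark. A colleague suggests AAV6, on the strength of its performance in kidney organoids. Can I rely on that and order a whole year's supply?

Our usual fallback of injecting would waste weeks if AAV9 fails even on exposed cells. It does fail that way in human stem-cell-derived kidney cultures, barely labelling either organoids or monolayers, while AAV6 labels both broadly. That makes AAV6 worth trying, but primary endometrium may behave otherwise.

I will give a few wells each serotype, using one GFP cassette and equal doses, and compare them with untreated wells at 72 hours and about a week. I will buy small aliquots now, and the year's supply of AAV6 only if it clearly marks more epithelial cells without damage.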